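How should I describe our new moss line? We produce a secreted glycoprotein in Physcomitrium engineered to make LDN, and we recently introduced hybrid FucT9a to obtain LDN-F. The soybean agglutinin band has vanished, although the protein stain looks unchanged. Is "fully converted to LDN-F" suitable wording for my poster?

"Fully converted" would count antennae lacking GalNAc as LDN-F, because neither binds your lectin. In Nicotiana benthamiana, your enzyme makes considerable fucosylated terminal GlcNAc and limited LDN-F, while schistosome FucTD and FucTE silence the lectin by making mainly LDN-F. Moss may differ, so check directly.

After an anti-LDN-F blot, release the glycans with PNGase A. Collect mass spectra before and after digesting with β-N-acetylglucosaminidase plus β-N-acetylhexosaminidase. Among the survivors, fucosylated GlcNAc lies 203 Da below LDN-F. Divide each peak by total glycan intensity. Until then, write only that lectin binding was lost.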